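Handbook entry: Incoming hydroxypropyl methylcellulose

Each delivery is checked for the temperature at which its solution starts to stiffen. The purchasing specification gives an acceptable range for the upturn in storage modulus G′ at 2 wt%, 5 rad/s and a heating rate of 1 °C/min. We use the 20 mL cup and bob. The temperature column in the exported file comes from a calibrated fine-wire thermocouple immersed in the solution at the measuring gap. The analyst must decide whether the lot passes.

Run the specified ramp and read the onset directly from the curve.

1. Note the temperature source on the worksheet. Fast ramps in large fixtures can misplace a transition when the sensor and liquid warm at different speeds. A sensor buried in a bob, for example, may trail the liquid and read low. Our thermocouple sits in the solution being measured and responds quickly, so no lag correction or extra heating rates are needed.

2. Load a fresh, fully hydrated portion from the refrigerator. Associations formed during earlier heating dissolve slowly and could shift the result.

3. Make sure that the wire is submerged and clear of the bob, then fit the solvent trap. Contact would disturb the torque, and evaporation would concentrate the solution.

4. Let the temperature settle, and check that the probe's calibration is in date. Reports of ramp offsets vary among laboratories, so our own reading in the liquid is the evidence to rely on.

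5. Heat at 1 °C/min and 5 rad/s, using a strain within the linear range. The polymer's own response can depend on heating rate, and the acceptance limits apply to these settings.

6. Plot G′ against the recorded temperature and locate the upturn as the specification defines it. Use the same construction for every lot so that analysts obtain comparable values.

7. Record the result as "G′ onset at 1 °C/min," together with the concentration and frequency. This label matters because stiffening can begin before a true gel forms. The specification asks only for the onset, so a gel point measurement is unnecessary.

8. Pass the lot if the value lies within the limits. Otherwise, follow the normal procedure for an out-of-specification result, since a trailing sensor cannot explain the discrepancy.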